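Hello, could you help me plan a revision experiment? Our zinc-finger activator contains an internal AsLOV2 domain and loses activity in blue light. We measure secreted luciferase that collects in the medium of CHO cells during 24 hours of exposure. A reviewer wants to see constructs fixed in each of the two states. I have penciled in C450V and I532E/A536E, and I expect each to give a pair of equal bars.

Expect unequal bars. With a strong switch and a day's exposure, either mutant may still respond tenfold or more.

1. Build Q513L (full-length phototropin numbering) as your dark-state control, since it interrupts signaling from the flavin to the Jα helix.
2. Describe I532E/A536E as a partial lit mimic, and keep the full wild-type detection range.
3. Because published experience is mixed, verify Q513L beside the parent under your actual exposure. After background subtraction, it should give nearly equal light and dark signals, both close to the parent's dark level.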